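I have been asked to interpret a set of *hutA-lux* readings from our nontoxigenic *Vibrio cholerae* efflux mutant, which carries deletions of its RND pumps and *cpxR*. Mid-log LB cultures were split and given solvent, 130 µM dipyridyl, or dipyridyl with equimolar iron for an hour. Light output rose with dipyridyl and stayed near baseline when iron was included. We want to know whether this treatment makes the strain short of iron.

Seeing *hutA* next to an efflux mutation makes me pause. Fur represses this promoter, but the Cpx envelope stress response also induces it. In LB, losing RND efflux activates Cpx, apparently through retained vibriobactin, so *hutA* can climb while other Fur targets stay flat. Adding iron or removing siderophore synthesis turns Cpx off too, which makes rescue ambiguous. Chelation can also activate Cpx. Sorting that out normally takes several Fur targets and a *cpxR* deletion.

But this strain already lacks *cpxR*, and every tube contains the same strain. Whatever stress its envelope is under, there is no CpxR to carry that signal to the promoter. The ordinary reading applies.

I will subtract the medium blanks, divide luminescence by optical density, and express each treatment relative to the solvent control from the same starting culture. Then I will summarize those ratios across independent cultures. Induction by the chelator, prevented by equimolar iron, supports Fur derepression, so I will report that the treatment limits iron in this strain under these conditions.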